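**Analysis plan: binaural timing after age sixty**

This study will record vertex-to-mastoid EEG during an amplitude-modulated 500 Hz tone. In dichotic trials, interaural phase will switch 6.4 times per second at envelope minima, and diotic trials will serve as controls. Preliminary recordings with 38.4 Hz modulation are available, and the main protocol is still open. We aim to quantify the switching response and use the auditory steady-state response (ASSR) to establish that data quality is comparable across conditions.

**Modulation rate.** The main study will use 76.8 Hz, which is our most important safeguard. The switching response is nonsinusoidal, and its sixth harmonic coincides with 38.4 Hz regardless of epoch length. For ASSR amplitude A, harmonic amplitude H and relative phase φ, the recorded amplitude is sqrt(A² + H² + 2AH cos φ). A paired test at 38.4 Hz could therefore flag equally clean recordings as different. At 76.8 Hz, the overlap involves the twelfth harmonic, which should be very weak.

**Expectations.** We anticipate a modestly larger dichotic ASSR in the preliminary data, notwithstanding the brief suppression that follows isolated phase changes. We anticipate little difference at 76.8 Hz.

**Controls.** Diotic trials will be interleaved and will carry equally large phase jumps, identical in both ears, so that monaural disruption is matched.

**Spectra.** Epochs will last 5 seconds and contain 32 switches. After artifact rejection, we will average complex spectra within each listener and condition, then take magnitudes. The switching response will be read at 6.4 Hz.

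**Diagnostics.** We will plot the full harmonic series in both conditions. The key bins are 32.0 and 44.8 Hz in the preliminary data, and 70.4 and 83.2 Hz in the main data. Dichotic peaks there will be compared with the paired ASSR difference, since that is the quantity they might explain. Comparable sizes will count as plausible overlap. We will not subtract magnitudes, because the contribution depends on phase.

**Decision rule.** Wherever overlap is plausible, envelope encoding will be estimated from diotic trials alone. Quality will then be assessed from nonharmonic noise bins and artifact rejection rates.

**Limitations.** Overlap has not been directly shown to cause the increase, and neighboring peaks could reflect periodic modulation of the ASSR itself. Support covers few rates, montages and listener groups, so our tests will be two-sided.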